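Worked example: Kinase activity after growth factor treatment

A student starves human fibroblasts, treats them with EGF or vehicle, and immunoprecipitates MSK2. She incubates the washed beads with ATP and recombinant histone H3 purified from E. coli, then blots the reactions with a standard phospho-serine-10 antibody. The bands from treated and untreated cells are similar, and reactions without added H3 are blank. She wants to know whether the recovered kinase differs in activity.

A flat serine-10 blot deserves suspicion when the histones come from cells. In starved fibroblasts, EGF can raise phosphorylation mainly on tails dimethylated at lysine 9, which many standard antibodies fail to bind. Reports of this vary, so anyone blotting cellular histones should check by running a peptide-validated H3K9me2S10ph antibody beside the standard one.

Here, however, the substrate was made in bacteria and carries no lysine-9 methylation. The reaction supplies no methyl donor, and the blank shows that carried-over histones contribute no signal. The standard antibody is therefore the right probe.

The student should proceed as usual. She confirms that product accumulates linearly with time and that the bands fall within the linear detection range. She subtracts background, checks that substrate loading is equal, and divides each signal by the amount of MSK2 recovered. Dividing these values by the vehicle mean gives relative activity. If independent replicates remain close to one and an active-kinase control works, she can report no detectable difference under these conditions.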